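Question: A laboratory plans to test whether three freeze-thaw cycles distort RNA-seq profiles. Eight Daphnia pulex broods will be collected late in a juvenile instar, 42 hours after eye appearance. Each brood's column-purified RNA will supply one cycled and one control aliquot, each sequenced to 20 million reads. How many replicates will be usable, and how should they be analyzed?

Model answer: The material is chosen by age during fast developmental change, when equally old samples can be in different states. That biases a comparison if the states are distributed differently between its arms. In predator-cue experiments, for example, timed Daphnia broods can occupy different molt sub-stages, and need matching by the markers kkv and nvd1.

Here, however, both arms come from the same extracts. Each pair has exactly the same molt phase, so no imbalance can arise. All eight pairs are usable, without marker screening or spare broods. Use the ordinary paired analysis, testing `~ brood + treatment` against `~ brood`.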